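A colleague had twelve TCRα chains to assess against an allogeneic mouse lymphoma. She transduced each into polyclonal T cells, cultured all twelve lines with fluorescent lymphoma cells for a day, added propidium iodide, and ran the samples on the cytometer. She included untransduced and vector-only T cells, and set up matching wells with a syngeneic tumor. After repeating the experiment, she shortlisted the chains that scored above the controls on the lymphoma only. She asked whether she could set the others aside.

Her approach is sound. Screens that use only tumor cells lose useful chains when proliferation determines which ones get tested for killing. T cells may destroy a tumor without measurably dividing, possibly because it supplies little costimulation. In that design, splenocytes with the tumor's MHC haplotype give overlooked chains another route into the killing assay. Here, she measured target death directly for all twelve chains. None was excluded for failing to divide, so a splenocyte screen would have nothing to rescue.

She can finish with the ordinary checks and analysis.

1. Confirm that the targets were untreated and that all lines were compared at the same ratio and time. Two T cells per target for 24 hours is suitable.
2. Gate on the fluorescent tumor cells, so that dying T cells are not counted as killed targets. Use consistent gates across the samples for each tumor.
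3. For every well, divide the number of fluorescent targets stained by propidium iodide by the total number of fluorescent targets.
4. Compare each chain's dead fraction on the lymphoma with those of untransduced and vector-only cells, using ANOVA with Tukey's correction. These controls matter because polyclonal T cells have some alloreactivity of their own.
5. Make the same comparison on the syngeneic tumor. A chain that also raises death there has not shown the specificity she wants.
6. Check that the independent repeat agrees, and retain the chains that significantly increase lymphoma death while sparing the syngeneic cells.

If her shortlist meets these criteria, she should proceed with it and set the remaining chains aside. Her conclusion applies to this lymphoma under these culture conditions, and it rests on a direct measurement of the function she cares about.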